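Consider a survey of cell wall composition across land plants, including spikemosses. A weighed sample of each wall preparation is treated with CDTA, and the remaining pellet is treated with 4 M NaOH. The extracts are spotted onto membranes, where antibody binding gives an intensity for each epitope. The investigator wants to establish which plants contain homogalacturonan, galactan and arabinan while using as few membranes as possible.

Every epitope-bearing polymer ends up in the CDTA extract, the NaOH extract or the residue. Spot intensity therefore depends on abundance, release and recognition after extraction.

Let C and N be one antibody's unsaturated CDTA and NaOH signals for equal starting wall mass. Reading C alone overlooks a share of the recovered signal given by

A = N / (C + N).

Assigning pectin probes only to CDTA assumes that A is near zero. This requires either that alkali releases little pectin or that it abolishes recognition. Spikemosses break the first condition, because all three epitopes emerge mainly in NaOH. The second cannot be assumed even for JIM5, which still detects homogalacturonan after 4 M NaOH despite preferring partial esterification.

It follows that spikemoss NaOH extracts get every pectin antibody first, with LM19 accompanying JIM5 to catch unesterified polymer. Since evidence covers few species, measure A in untested material and discard only consistently negligible combinations.

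The residue never enters this formula, and binding is not mass. Claiming scarcity therefore requires sugar analysis of starting walls, both extracts and residue.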